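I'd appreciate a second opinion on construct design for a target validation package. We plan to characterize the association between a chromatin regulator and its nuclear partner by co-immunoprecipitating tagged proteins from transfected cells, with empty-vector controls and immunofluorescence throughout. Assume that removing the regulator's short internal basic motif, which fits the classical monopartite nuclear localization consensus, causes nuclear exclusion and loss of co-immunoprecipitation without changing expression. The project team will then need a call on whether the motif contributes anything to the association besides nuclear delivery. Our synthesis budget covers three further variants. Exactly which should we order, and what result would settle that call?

The deletion mutant never reaches its partner, so its failure to co-precipitate tells me little about binding. My first thought is to restore import with an SV40 localization signal and see whether the association returns.

But what does that added peptide do once it is in the nucleus, and later in the lysate? It is another short basic cluster, much like the one removed. If the native motif contacts an acidic surface on the partner, or holds the complex together through nucleic acid or importin alpha, SV40 could replace that function too. A rescue would then be read as delivery alone when I had actually restored the binding element. Alanine substitutions would not separate these roles, because they remove charge and import together.

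I need an import signal with different chemistry. The M9 sequence of hnRNP A1 is rich in glycine and aromatic residues, lacks a basic cluster and uses transportin. It can shuttle and might disturb the regulator, so it needs a matched control with the motif intact. The planned immunofluorescence will show whether nuclear accumulation is comparable.

I would order the deletion with M9, the intact regulator with M9, and the deletion with SV40, all fused at the same terminus through the same linker. The M9 pair decides the call, provided their nuclear levels match. If both recover the partner comparably, I would conclude with good confidence that the motif is dispensable for association beyond delivery. If the intact fusion binds and the nuclear deletion binds poorly, the motif probably contributes something more, though that could be local structure rather than direct contact. In that case, rescue by SV40 would point to a generic basic patch or importin-related contribution, while failure of both rescues would point to the native sequence or its position. SV40 rescue alone would not settle it.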